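A microbiologist naturally assumes that less reporter enzyme activity means a quieter promoter. Yet when the promoter is being tested with oxidants, its response can read too low, probably because they damage the enzyme or hinder its production. The treatment has reached the messenger. Now carry that thought into immunology.

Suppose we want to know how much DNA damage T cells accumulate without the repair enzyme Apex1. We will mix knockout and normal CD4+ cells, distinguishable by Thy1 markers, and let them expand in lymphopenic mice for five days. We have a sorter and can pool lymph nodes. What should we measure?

Many of you will say γH2A.X. But that mark is our reporter enzyme, and the deletion is our oxidant. The mark arises at breaks and stressed forks, and cells lacking Apex1 probably supply fewer, because they cut abasic sites less and divide poorly. You could conclude that losing repair prevents damage.

Healthy dividing T cells stain brightly, and knockouts can stain less while accumulating lesions and dying. So predict wild-type above knockout, and check it, because laboratories disagree. Call the stain a measure of replication and repair signalling. Then, as the microbiologist turns to RNA, go to the DNA itself. Sort each genotype, quantify abasic sites with an aldehyde-reactive probe, and assess apoptosis with annexin V.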